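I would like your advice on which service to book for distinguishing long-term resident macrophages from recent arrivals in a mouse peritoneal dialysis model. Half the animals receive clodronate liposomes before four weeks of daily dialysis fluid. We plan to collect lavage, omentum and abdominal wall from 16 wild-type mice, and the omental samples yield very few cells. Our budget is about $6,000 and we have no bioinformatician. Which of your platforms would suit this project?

I'm an AI assistant and have no platforms to book, but I'd choose conventional or spectral flow cytometry at your local core, plus imaging for the tissues. Single-cell sequencing of 48 samples would far exceed your budget and would only infer origin.

1. For lavage, use counting beads and stain for viability, CD45, CD11b, CD64, F4/80, ICAM2, Tim4, MHCII, Ly6C and CCR2, excluding Ly6G, Siglec-F and CD19. Established residents are mostly F4/80-high and Tim4-positive, while recent arrivals are mostly Tim4-negative.
2. For omentum, use whole-mount confocal imaging with CD68, ICAM2, Tim4 and CD163, since digestion loses scarce cells and pooling costs you replicates. Score ICAM2-positive macrophages separately, as they normally include most of the Tim4-positive cells.
3. For abdominal wall, stain frozen sections for F4/80, LYVE1 and MHCII, and use trichrome for membrane thickness. These describe phenotype more reliably than origin.

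The main catch is that monocytes refill the cavity after clodronate and some acquire Tim4 within weeks, while dialysis fluid can alter resident markers. Tim4 alone could therefore misclassify cells in precisely the comparison you care about.

Even low i.p. doses also remove most Kupffer cells and appear to partly deplete the omentum, so group differences may not come from cavity macrophages alone. Normal omental counts at four weeks could hide replacement, so check a few pilot mice 24 hours after liposomes and when dialysis would start.

If dosing hasn't started, add a tracer. The cheapest is PKH26-PCL, given i.p. several days before the liposomes to label existing cavity phagocytes. Pilot it over four weeks, because the dye dilutes with division and can pass to cells that eat dead ones. For firmer evidence across all three tissues, use abdomen-shielded CD45.1 bone marrow chimeras, which add about eight weeks, or Ms4a3 fate-mapping mice if a collaborator has them. If dosing has started, go ahead with the markers and report the cells as resident-like.

As rough planning figures, allow $2,500 for antibodies and dye, $800 for cytometry, $1,500 for histology and imaging, and $1,200 for a pilot and analysis help. None of this needs a bioinformatician.

Give the undepleted half PBS liposomes and, if possible, add a few untreated mice to set your gates. Collect lavage at a fixed interval after the last dialysis dose, and report absolute counts alongside percentages.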